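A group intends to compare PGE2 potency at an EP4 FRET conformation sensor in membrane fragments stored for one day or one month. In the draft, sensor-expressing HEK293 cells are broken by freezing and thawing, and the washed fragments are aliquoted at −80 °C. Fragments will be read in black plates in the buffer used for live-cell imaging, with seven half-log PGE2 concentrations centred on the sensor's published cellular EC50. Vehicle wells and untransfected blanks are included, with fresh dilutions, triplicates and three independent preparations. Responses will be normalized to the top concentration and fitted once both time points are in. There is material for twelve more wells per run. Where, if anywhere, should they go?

Seven half-log concentrations cover three log units, reaching about thirtyfold either side of the centre. With a Hill slope of one, that runs from roughly 3 to 97 percent of the response, which is enough only if the centre is about right. Here the centre comes from intact cells, which have a membrane potential, ion gradients and cytosolic GTP.

Washed fragments have lost all three, and using the imaging buffer does not restore them. Without GTP, any coupled G protein can hold receptors in a state of high agonist affinity. Loss of coupling partners could push the other way, while losing voltage and exposing the inner face to extracellular salts may also alter activation. The EC50 could therefore move appreciably before storage has any effect, and its direction is uncertain. If it rose tenfold, the top concentration would give only about 76 percent of the maximum, yet be scaled to 100. If it fell tenfold, the lowest would already give about 24 percent. Either would weaken the fit, and a missing upper plateau would make lost amplitude hard to separate from lost potency. With fitting deferred, the group would find out a month after the day-one material was gone.

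Other uses for the wells offer less. Vehicle wells already cover solvent and addition effects, and untransfected blanks cover background fluorescence. Fresh dilutions guard against ageing working solutions. Triplicates in three independent preparations address variability, and further replicates cannot supply a missing part of the curve.

Spend the twelve wells on four more PGE2 concentrations in triplicate, at tenfold and a hundredfold beyond each end of the present series, with solvent matched throughout. Fit the first day-one plate as soon as it is read. If both plateaus and the transition are well defined, keep that series for every run. If they are not, recentre it and repeat the day-one reading, on a fresh preparation if necessary, before starting the month's wait.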